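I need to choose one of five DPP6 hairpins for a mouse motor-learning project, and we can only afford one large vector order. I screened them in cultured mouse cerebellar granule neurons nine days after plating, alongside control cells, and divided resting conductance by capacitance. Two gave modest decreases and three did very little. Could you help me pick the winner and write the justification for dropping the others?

Hold the order and repeat the screen on days 14–18 after plating. Day 9 neurons are still maturing, so useful hairpins may appear ineffective. Neither parallel controls nor dividing by capacitance recovers the undeveloped effect.

First verify that controls fire repetitively and that their resting potential and input resistance have levelled off. Then interleave all five hairpins with controls and choose using G = ΔI/ΔV near rest, allowing that good candidates may tie at a floor. The timing evidence is thin and your ranking may hold, but check it before discarding anything.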